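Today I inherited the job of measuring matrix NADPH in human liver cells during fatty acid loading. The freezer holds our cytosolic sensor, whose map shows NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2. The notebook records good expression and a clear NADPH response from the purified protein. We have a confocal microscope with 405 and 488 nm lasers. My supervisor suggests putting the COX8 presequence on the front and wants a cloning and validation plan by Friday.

Is adding the presequence enough? It can fall short when this fusion has a long linker. At 45 residues, the sensor can work in a tube and in the cytosol yet fail to accumulate in mitochondria. But our map says 30 residues, which is already the length I would shorten it to. Cutting further could hinder contact between the domains, and I have no reason to seek a stronger presequence. I will do as my supervisor suggests.

First, I will join the ordinary human COX8 presequence, NTRC, the existing linker and roGFP2, in that order.

Second, I will image it against a mitochondrial marker, as I would any newly targeted protein. Diffuse cytosolic fluorescence would point to a targeting problem, whereas dark cells could also mean poor expression or degradation. If we need proof that it sits in the matrix, I will add a protease protection assay.

Third, I will build the inactive control with the same presequence and linker, changing all four NTRC active-site cysteines to serines.

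Fourth, I will confirm sensing. I need to check that the notebook's NADPH assay used the dimer, and use that fraction in any repeat, because the monomer is unresponsive. Then I will perturb NADPH supply in cells and compare the active sensor with the control. Responses to dithiothreitol and peroxide cannot settle this, since roGFP2 gives them even in the inactive mutant.

Fifth, I will calibrate the 405/488 nm excitation ratio by fully reducing and fully oxidizing the sensor inside the mitochondria.

Finally, I will run the fatty acid treatment beside time-matched untreated cells. The mitochondrial signal can drift toward oxidation in nutrient-poor imaging buffer, and I do not want to blame that on the lipid. Friday's order is therefore one sensor and its matching control, with the linker unchanged.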